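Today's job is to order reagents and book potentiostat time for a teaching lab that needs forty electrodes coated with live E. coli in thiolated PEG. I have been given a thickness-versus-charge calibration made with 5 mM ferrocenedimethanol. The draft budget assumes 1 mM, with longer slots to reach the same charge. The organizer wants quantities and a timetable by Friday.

That budget risks buying forty nearly bare electrodes. Below roughly 2 mM, charge accumulates with little gel, even at modest cell densities, probably because the bacteria reduce the oxidized mediator before it crosslinks PEG. Longer slots help only once oxidant delivery comfortably outruns that consumption, so the calibration will not transfer.

I will order for 5 mM and take deposition times from the existing runs. Since the threshold may vary with formulation, I will image a rinsed pilot gel containing our cells and labeled PEG before confirming the booking.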